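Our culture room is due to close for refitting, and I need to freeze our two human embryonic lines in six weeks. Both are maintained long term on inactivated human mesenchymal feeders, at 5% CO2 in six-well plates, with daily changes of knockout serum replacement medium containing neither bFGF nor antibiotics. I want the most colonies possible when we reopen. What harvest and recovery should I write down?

You will find a confident answer in most manuals, but it was worked out for cells with different support. How much a culture gains from staying together, or from a supplement, depends on what surrounds it, so the advice may not travel.

The manuals would have you preserve clumps and revive them with bFGF, and you would probably reopen with fewer colonies for your trouble. Your feeders are a known exception, albeit on limited evidence. Single cells prepared with Accutase return more colonies than collagenase clumps, with no ROCK inhibitor, perhaps because so many more units go into each vial. Meanwhile, bFGF impairs recovery. Even without freezing, expect 4 ng/ml to remove over half of the colonies that single embryonic stem cells would form.

Use your six weeks to compare both harvests on matched wells. For single cells, incubate each rinsed well in 1 ml of Accutase at 37°C for about nine minutes, disperse, dilute with 4 ml of medium, and strain. Spin for five minutes at 200 × g and freeze one well per vial in DMSO medium. Thaw onto fresh mesenchymal feeders without bFGF, count at day 12, and check markers and karyotype.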